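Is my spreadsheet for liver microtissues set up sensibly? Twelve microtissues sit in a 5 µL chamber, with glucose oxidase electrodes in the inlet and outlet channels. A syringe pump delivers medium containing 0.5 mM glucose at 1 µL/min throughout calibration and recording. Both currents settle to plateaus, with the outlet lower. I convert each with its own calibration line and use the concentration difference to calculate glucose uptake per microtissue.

Yes, that approach suits your experiment. The time to distrust direct calibration is when an oxidase electrode sits in a few microliters of unperfused liquid. The hydrogen peroxide it detects can then collect around it and make glucose look higher than it is. That situation calls for an enzyme-free electrode, tissue-free controls, and possibly a kinetic model of both substances.

Your pump runs throughout, carrying peroxide away just as it does during calibration. You can therefore use an ordinary steady-state mass balance.

1. Calibrate each electrode without tissue, using your working medium, temperature, and flow rate. Choose standards that span the inlet and outlet concentrations, and confirm that the response is linear.

2. Average each current over a stable stretch of its plateau. Your chamber takes five minutes to receive one volume of fresh medium, so allow several such intervals after any change.

3. Convert the averages with C = (I − I0)/S, where I0 is that electrode's glucose-free background and S is its slope.

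4. Calculate total removal as Q·(Cin − Cout), where Q is the flow rate. With Q in µL/min and concentrations in mM, the answer comes out in nmol/min.

5. Make the same measurement with an empty chamber and subtract its removal rate. This accounts for glucose used by the sensors and for any steady offset between the two positions.

6. Divide the corrected rate by twelve to obtain uptake per microtissue.

7. Repeat the calibration at the end, and make sure the inlet-to-outlet difference comfortably exceeds any drift and noise.

Use separately loaded chambers as your replicates, because the twelve microtissues in one chamber yield only a single measurement. Report the flow rate and both concentrations with the result, since uptake depends on how much glucose the tissue sees. Your spreadsheet needs no exponential fitting.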